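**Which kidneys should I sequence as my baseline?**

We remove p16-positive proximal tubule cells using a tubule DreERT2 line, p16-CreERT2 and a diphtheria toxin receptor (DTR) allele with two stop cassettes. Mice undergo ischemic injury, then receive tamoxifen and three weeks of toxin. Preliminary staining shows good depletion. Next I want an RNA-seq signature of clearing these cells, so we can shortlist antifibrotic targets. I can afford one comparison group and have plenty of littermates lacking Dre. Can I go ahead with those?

**Best answer**

Use littermates carrying tubule Dre and DTR, without p16-CreERT2, and give them both tamoxifen and toxin.

Dre removes its stop throughout the proximal tubule, leaving that whole lineage protected by one cassette. Slight read-through could let weeks of toxin injure ordinary tubule cells and cause fibrosis. Your Dre-negative mice would escape this, so your signature would mix clearance with toxin damage, and good targets could cancel out.

Before sequencing, work through these steps.

1. List the cells each driver alone leaves behind one stop. Estimate off-target killing as population size × fraction recombined × probability of lethal leak. Without leak measurements, suspect the largest population, here the tubule.
2. Breed the Dre plus DTR group first. If money appears, add p16-CreERT2 plus DTR, and both drivers without DTR.
3. Match surgery, tamoxifen and toxin schedules across groups. Omitting either drug hides the artifact.
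4. Pilot the full dosing schedule in uninjured, tamoxifen-treated Dre plus DTR mice, with and without toxin. Measure kidney injury markers, cell death and collagen. A dark reporter cannot exclude leak, because very little receptor can sensitize a cell.
5. Choose the shortest course that depletes the target with little background damage. Revalidate before exceeding four weeks, and change systems if background approaches your expected effect.
6. Score fibrosis by region as well as overall. Scarring outside the usual ischemic pattern, found only in mice carrying both Dre and DTR, suggests an artifact.

Then build your signature from triple-allele versus Dre plus DTR kidneys. Report that the p16 knock-in and Cre effects are unmatched, since these could also shift expression.

The evidence for this problem is thin and comes from liver, and leak is only the proposed explanation. Your pilot will help show whether it matters in kidney.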